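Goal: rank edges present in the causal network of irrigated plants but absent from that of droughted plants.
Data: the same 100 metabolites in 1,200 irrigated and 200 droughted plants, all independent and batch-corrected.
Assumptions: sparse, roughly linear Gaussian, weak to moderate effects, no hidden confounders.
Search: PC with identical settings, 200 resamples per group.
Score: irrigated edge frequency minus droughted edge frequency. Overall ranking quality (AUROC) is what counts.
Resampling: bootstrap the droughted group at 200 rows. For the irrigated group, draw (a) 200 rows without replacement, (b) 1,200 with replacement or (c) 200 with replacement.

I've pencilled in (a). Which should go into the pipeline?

With 100 metabolites there are 4,950 candidate pairs, and sparsity means that most are unconnected in both groups. AUROC will therefore depend mainly on whether irrigated-only edges outrank these empty pairs, and much less on whether they outrank the relatively few shared edges.

Consider an irrigated-only edge with a partial correlation of 0.1. It enters a resample and must survive every conditional independence test that PC applies. Its expected Fisher statistic is about 1.4 with 200 rows and 3.5 with 1,200. At an illustrative significance level of 0.01, it passes one such test roughly 12 percent of the time under (a), against roughly 74 percent under (b), allowing for bootstrap variation. Further tests reduce both figures. Under (a), it often reaches the final subtraction with a frequency near zero, easily lost among the empty pairs.

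An empty pair has a different passage. In a full-size bootstrap, it carries the chance correlation of the original sample plus resampling noise, roughly doubling the variance of its test statistic. That happens in the droughted group under every option. Option (b) gives the irrigated group the same inflation, so spurious frequencies are broadly balanced. Option (a) gives no inflation, and (c) gives a factor of only about 1.17, because 200 draws from 1,200 seldom repeat. Matching the row counts thus sacrifices power without matching the noise.

The real risk in (b) falls on a weak shared edge. It is found readily in irrigated plants, often missed in droughted plants, and receives an undeserved positive score. Equal sample sizes would reduce that bias, which would matter greatly if the aim were a clean shortlist or a comparison among known edges. Here, however, shared edges form a small fraction of the negatives, whereas weak to moderate effects mean that lost power touches many of the positives. The gain against thousands of empty pairs should outweigh the loss against shared edges.

For overall AUROC under these assumptions, put (b) into the pipeline, drawing 1,200 irrigated rows with replacement.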